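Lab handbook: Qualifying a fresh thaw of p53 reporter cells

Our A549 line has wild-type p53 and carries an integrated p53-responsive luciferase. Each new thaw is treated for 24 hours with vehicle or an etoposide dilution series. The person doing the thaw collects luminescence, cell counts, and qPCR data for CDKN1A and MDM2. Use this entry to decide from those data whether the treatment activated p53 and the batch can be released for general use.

Read a rise in both the reporter and the transcripts as p53 activation.

That reading would be unsafe with an intercalator that destabilizes nucleosomes. Such drugs, doxorubicin among them, can turn on an integrated reporter without p53, and at least one does the same to endogenous targets. They call for matched knockout cells. Etoposide, however, breaks DNA through topoisomerase II and leaves nucleosomes intact, so the ordinary analysis is appropriate here.

1. Subtract the luminescence of cell-free wells from every reading. Background left in the vehicle value makes induction look smaller than it is.

2. Divide each corrected reading by its cell count. Etoposide slows proliferation, so treated wells usually hold fewer cells.

3. At each dose, calculate treated divided by vehicle and treated minus vehicle. The ratio describes responsiveness, while the difference reveals a batch whose total output has faded.

4. For each transcript, subtract the reference gene Ct from the target Ct to get ΔCt. Subtract the vehicle ΔCt from the treated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt). This corrects for RNA input and shows whether native genes follow the reporter.

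5. Compare the dose response with the records for earlier thaws. Findings on how drugs affect these readouts vary between laboratories, so check performance against our own line's history.

6. Release the batch if the reporter and both transcripts rise reproducibly within their usual ranges, and record that etoposide activated p53. If only the transcripts rise, check the luciferase reagent and then thaw another vial, because the reporter may have been silenced.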